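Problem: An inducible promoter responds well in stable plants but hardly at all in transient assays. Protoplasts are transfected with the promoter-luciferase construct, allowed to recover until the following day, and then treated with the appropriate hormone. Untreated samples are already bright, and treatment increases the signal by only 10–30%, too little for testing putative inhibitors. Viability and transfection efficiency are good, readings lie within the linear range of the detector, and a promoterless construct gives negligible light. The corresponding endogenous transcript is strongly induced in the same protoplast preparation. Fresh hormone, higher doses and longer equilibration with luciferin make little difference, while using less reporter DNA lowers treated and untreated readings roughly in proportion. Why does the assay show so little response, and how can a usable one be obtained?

The likeliest explanation is that luciferase accumulates during the overnight recovery. Freshly introduced plasmid is abundant and incompletely chromatinised, and isolation and transfection stress can activate it further. Enzyme made overnight then persists, so new synthesis adds little to the total. The endogenous response shows that signalling works, and lowering the DNA merely scales down both signals, which argues against titration of a repressor.

The main alternative is continuing hormone-independent transcription from the plasmid. To distinguish them, measure luciferase mRNA about 1 to 3 hours after treatment, using DNase and a control without reverse transcriptase to exclude plasmid carryover. Strong mRNA induction with little change in light indicates stored enzyme, whereas high, unchanging mRNA indicates a leaky construct.

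I would proceed in this order:

1. Shorten the recovery. Split one transfection, add 200 µM luciferin and start live readings at about six hours, add hormone or mock an hour later, and read for ten more hours. The best timing depends on the promoter and cells, so compare earlier starts, eight hours and the overnight schedule.
2. If induction is still weak, co-express the pathway's transcription factor, which may be limiting. For the cytokinin reporter ARR5 in Arabidopsis suspension-culture protoplasts, use a B-type regulator such as ARR2 (0.5 to 2 µg plasmid with 3 µg reporter per 200,000 cells). Other pathways need testing. Titrate the amount, since excess might hide weak inhibitors.
3. If overnight recovery is necessary, use a destabilised luciferase, such as a PEST fusion, so that the early product decays. Luciferin shortens the active life of firefly luciferase, but do not count on including it throughout recovery to fix this.
4. If transcription stays high, remove any nearby 35S enhancer and place a terminator upstream of the promoter. Clean results from a promoterless control do not exclude enhancer effects. A synthetic response-element promoter may also give a lower baseline.
5. If the window remains small, prepare protoplasts from the responsive stable line, assay its seedlings or leaf discs, or test inhibitors by qPCR of the endogenous transcript.

Before screening, aim for a reproducible induction of at least three- to fivefold, though less can serve if replicates are tight. Calculate inhibition from the treated minus mock area under the curve, since total light understates it. Add chemical inhibitors about 30 minutes before the hormone, and counterscreen with constitutive firefly luciferase to catch toxicity and direct enzyme inhibition.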